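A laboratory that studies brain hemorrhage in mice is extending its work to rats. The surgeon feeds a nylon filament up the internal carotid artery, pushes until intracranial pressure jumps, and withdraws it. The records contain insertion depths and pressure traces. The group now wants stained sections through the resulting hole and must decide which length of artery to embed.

A pressure jump signals bleeding without locating it. To reach the bifurcation, a filament must first turn through 180° minus the vessel's angle at each bend. Stiff nylon tends to continue straight, which probably explains why C57Bl/6 mice usually appear to perforate at the sharp carotid bend just inside the skull. A bifurcation block would miss those tears.

Sites vary between animals, and rats may differ, so first trace filaments left in freshly euthanized pilots. Then embed everything from the carotid canal's inner opening to beyond the bifurcation, sectioning from the proximal end.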